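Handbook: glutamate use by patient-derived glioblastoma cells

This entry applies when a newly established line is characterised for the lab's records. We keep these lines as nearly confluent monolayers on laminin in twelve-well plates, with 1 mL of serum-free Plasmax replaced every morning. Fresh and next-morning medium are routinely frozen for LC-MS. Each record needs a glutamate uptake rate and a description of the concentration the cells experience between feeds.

1. Provisionally assume the 100 µM glutamate disappears within 3 hours, leaving 21 near zero. Results vary between labs, so verify this for your line.
2. Sample cultures and cell-free controls at 0, 0.5, 1, 2, 3, 6 and 24 hours. An exhausted next-morning sample measures supply and can understate uptake eightfold or more.
3. Fit only the early, control-corrected linear decline, well above the detection limit, because later points flatten the slope.
4. Multiply the fall (µM/hour) by volume (mL) and divide by protein (mg), giving nmol/hour/mg for comparing lines.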